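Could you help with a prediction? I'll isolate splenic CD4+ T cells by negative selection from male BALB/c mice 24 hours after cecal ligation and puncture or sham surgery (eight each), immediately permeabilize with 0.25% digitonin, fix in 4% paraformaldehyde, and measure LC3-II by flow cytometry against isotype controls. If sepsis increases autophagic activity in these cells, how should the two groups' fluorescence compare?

This extraction approach was developed largely in cultured cell lines, and it relies on soluble LC3-I washing out while membrane-bound LC3-II stays behind. Primary T cells share that chemistry, so permeabilizing before fixation is the right order. They have much less cytoplasm, however, and 0.25% digitonin is a strong treatment. Expect a modest signal, keep exposure brief and identical, and check that cells from both groups survive extraction comparably.

The other concern is that lysosomes consume LC3-II, so its level reflects formation relative to clearance. To erase or reverse an increase, sepsis would have to shorten each autophagosome's lifetime at least as much as it raises formation. That is possible, but resting T cells start with few autophagosomes, and induction usually enlarges the pool.

If sepsis increases autophagy, I would expect higher median LC3-II fluorescence in the ligation group than in shams, after accounting for isotype background. The reverse inference is weaker, because blocked clearance also raises the signal. To claim increased flux, incubate split samples for about two hours with and without bafilomycin A1 before extraction. The inhibitor should produce a larger increment in septic cells if their autophagic activity is higher.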